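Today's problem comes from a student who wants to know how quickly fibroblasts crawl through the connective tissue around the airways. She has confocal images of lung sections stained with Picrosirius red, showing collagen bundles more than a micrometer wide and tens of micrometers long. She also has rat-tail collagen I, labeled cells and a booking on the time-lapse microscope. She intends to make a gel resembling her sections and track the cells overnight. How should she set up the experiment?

Before she tracks anything, she has to get the fibers right, because those are what the cells grip. An ordinary gel gives her a fine mesh, closer to bone marrow than to lung. Many of you will suggest gelling at 4 °C. That does enlarge fibers, but expect it to fall short of the bundles she can get by crowding the collagen with 8 kDa polyethylene glycol, or PEG, at 100% fractional volume occupancy.

You might think crowding would make more nuclei and a finer mesh. At this high occupancy, however, the fibers grow longer and thicker. And do write down the size, 8 kDa. At equal occupancy, larger PEG gives shorter, thinner fibers, perhaps because viscosity hinders assembly.

She begins by measuring fiber width and length in her sections with ridge detection. Next she calculates the PEG concentration in mg/mL as occupancy × M / (2.52 × R³). Occupancy is 1, M is 8000 g/mol, and the hydrodynamic radius R is about 2.5 nm, giving roughly 200 mg/mL. Since the radius is cubed, she should pilot concentrations on either side.

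She dissolves PEG in PBS at 400 mg/mL, neutralizes her collagen to pH 7.5 at 2.25 mg/mL, and mixes equal volumes, adding the cells before it sets. After an hour at 37 °C, she washes twice with PBS and adds medium.

Then she images by confocal reflectance and repeats the same ridge detection, remembering that the frame cuts off long fibers and the optics blur thin ones. If the bundles are too large, she moves to bigger PEG at the same occupancy. This check matters because the evidence comes from one laboratory's rat-tail system.

Now she can track cells. Her fine-fibered control is 400 Da PEG at matched osmotic pressure. She must also measure stiffness, since bundled gels can be around five times stiffer, and a change in speed could reflect either property.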